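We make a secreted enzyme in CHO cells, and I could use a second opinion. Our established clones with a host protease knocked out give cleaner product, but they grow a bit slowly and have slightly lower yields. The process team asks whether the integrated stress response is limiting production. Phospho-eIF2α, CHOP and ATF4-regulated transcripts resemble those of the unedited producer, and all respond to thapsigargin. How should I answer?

Run a two-color ATF4 translation assay, and then test yield separately. Cells living with a small, permanent burden may keep the pathway mildly active without visibly changing your markers. Detecting a thapsigargin shock does not establish that you could detect this state.

1. Give edited and unedited producers a red reporter governed by ATF4's two upstream open reading frames, plus GFP from a separate copy of that reporter's promoter. Stay under 50% transduction and match the sorting.
2. Titrate the controls for CHO cells. Begin with 250 nM thapsigargin overnight for induction and 500 nM ISRIB for 24 hours for inhibition.
3. Acquire at least 5,000 single cells per condition on each of four cytometry days. Express median per-cell red/GFP relative to that day's unedited vehicle control, and examine both channels individually.
4. Restore the protease with a blue tag, comparing blue cells against a tag-only control.

A consistent elevation across clones that recedes with both ISRIB and restoration indicates activation. Support for this approach comes from limited work in human cells, so rely on your own controls. Finally, measure enzyme output per cell during longer ISRIB treatment, because the pathway could be active without limiting production.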